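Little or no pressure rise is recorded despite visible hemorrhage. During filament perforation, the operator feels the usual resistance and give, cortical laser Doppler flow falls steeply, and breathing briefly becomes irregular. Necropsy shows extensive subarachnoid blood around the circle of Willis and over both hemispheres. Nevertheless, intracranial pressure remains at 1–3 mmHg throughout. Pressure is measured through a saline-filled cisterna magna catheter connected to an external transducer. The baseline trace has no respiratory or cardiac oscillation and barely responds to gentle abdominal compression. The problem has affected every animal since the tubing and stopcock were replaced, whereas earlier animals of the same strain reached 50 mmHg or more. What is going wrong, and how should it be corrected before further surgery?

The hemorrhages are real, but the new line is not transmitting pressure. A pulseless baseline that ignores abdominal compression shows that the fault precedes perforation. Check these causes in order:

1. The stopcock may be leaking or misrouted, leaving the transducer vented or isolated. Confirm its flow path, tighten connections and replace cracked fittings.
2. Trapped air or soft tubing may be damping the signal, although damping alone rarely hides a sustained rise. Refill with degassed saline and use short, stiff tubing.
3. The catheter may be blocked, against tissue or leaking at the dura. Clear it outside the animal, reposition it and seal the entry.

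To separate these, zero at head height and connect a saline column to the catheter tip. Heights of 13.6 and 68 cm should promptly read 10 and 50 mmHg. Then seal the pressurized line from the column. A falling reading indicates a leak, and a sluggish response suggests air or obstruction. If the test fails, repeat directly at the transducer to check calibration. If everything passes, suspect placement.

Before perforating again, require a baseline near 5 mmHg, visible oscillations and a brisk response to abdominal compression. Failing that, restore the original components or use a parenchymal microsensor. Treat the affected pressure readings as missing, although those animals may remain usable on Doppler and necropsy evidence.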